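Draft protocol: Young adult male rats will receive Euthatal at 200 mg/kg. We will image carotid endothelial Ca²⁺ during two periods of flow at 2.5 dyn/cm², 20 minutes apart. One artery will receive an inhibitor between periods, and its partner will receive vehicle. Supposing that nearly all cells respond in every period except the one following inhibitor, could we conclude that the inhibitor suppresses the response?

Comments: Most reviewers would ask about rundown, but the partner artery's second response would exclude it.

The tissue is also exposed to a commercial drug before the experiment starts. Nominally equivalent products can have different side activities, which then get credited to something else. Pentobarbital supplied as Pentoject can nearly erase flow responses despite washing, while acetylcholine responses persist. That is why CO₂ is the default and barbiturates need validating against flow.

Such suppression, however, would be present from the first period. Euthatal at this dose preserves flow responses in these arteries, and your supposed baseline shows just that. The ordinary conclusion would stand, so proceed as drafted.

1. Collect both carotids after Euthatal.
2. Record the first flow response in each.
3. Add inhibitor or vehicle, and repeat flow at 20 minutes.
4. Compare the changes within each rat, and attribute the difference to the inhibitor.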